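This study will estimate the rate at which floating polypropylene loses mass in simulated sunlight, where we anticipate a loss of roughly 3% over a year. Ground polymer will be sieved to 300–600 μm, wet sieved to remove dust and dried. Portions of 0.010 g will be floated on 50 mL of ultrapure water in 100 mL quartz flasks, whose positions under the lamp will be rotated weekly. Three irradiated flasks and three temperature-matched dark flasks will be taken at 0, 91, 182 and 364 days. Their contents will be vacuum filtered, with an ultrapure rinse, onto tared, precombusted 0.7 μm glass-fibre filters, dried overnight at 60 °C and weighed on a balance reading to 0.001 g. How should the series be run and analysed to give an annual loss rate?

I first need the size of the signal. Three per cent of 0.010 g is 0.3 mg after a full year, and only about 0.075 mg at 91 days. The balance reads in steps of 1 mg, which is 10% of the sample and more than three times the entire expected loss. The starting mass, filter tare and final mass each carry that rounding. Triplicates and regression cannot rescue this, because the results will mostly be zero change or jumps of about 10%.

Next I consider recovery. A 450 μm polypropylene particle weighs roughly 0.04 mg, so each flask holds a couple of hundred, and leaving about seven on the wall would mimic a year's degradation. That is quite plausible for floating particles at this loading, and shed filter fibres could matter too. Dark flasks correct the average handling loss, but not its scatter or any change in stickiness after oxidation. A finer balance alone would leave this weakness.

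As written, then, the series will not yield an annual rate, and I would change it before starting. I would use about 0.300 g per flask, giving an expected loss of 9 mg, check that it floats as a single layer, and use wider vessels if necessary. I would weigh to 0.01 mg, bring filters to constant mass in a desiccator, carry filter blanks and first demonstrate recovery reproducible to roughly 0.2%. Then I would keep the planned sampling dates, calculate each flask's fractional loss from its own starting mass, and regress loss on time for both treatments. The irradiated slope minus the dark slope, multiplied by 365 and given with its confidence interval, is the annual net loss under this lamp. If the curve shows an induction period, I would report the dark-corrected 364-day loss instead of a constant rate.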